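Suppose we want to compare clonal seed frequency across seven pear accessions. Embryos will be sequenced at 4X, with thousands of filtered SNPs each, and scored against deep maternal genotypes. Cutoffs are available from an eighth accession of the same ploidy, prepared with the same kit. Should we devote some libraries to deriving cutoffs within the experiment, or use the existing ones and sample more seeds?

Shallow sequencing usually raises fears of too few informative sites, but thousands are ample. The subtler issue is letting one example fix the standard for a varied set. Real cases unlike that example are then lost systematically, however many are sampled. Biophysicists who accept a molecular motor only when its marker bead draws a neat circle likewise lose many working motors.

The eighth accession supplies our neat circle. Clones from a mother with noisier matches would be scored as outcrossed, and she would appear more sexual than she is.

Whether pears vary this way needs checking. Apples do: certain genotypes disagree with their own DNA enough to suggest paternal alleles, for unknown reasons, and matching ploidy, coverage and kit does not prevent it. Choose the first option. Carry one to three replicates of each mother's DNA through library preparation and 4X sequencing with her embryos. Examine each mother's scores before pooling, and model low scorers separately. An embryo that matches its mother as well as her own replicates do offers no evidence of outcrossing.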